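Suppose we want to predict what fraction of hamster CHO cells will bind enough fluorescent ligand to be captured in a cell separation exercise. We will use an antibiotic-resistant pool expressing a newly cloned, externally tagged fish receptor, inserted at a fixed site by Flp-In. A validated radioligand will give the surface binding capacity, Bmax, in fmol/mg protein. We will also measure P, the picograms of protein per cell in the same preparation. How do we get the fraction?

First stain the pool beside untransfected parental cells, because a fraction above a threshold depends on how receptor is shared out. In HEK293 Flp-In pools, GPR18 is shared very unevenly, with some cells showing none detectable. Certain other receptors are uniform. This fish receptor in CHO could go either way, and if it behaves like GPR18, the average will misrepresent many cells.

The binding assay sums receptors over all cells. One femtomole is 6.02 × 10^8 molecules and one picogram is 10^-9 mg, so the mean number per cell is

M = 0.602 × Bmax × P.

A pool with M on every cell and a pool with 2M on half its cells give identical Bmax values. Staining supplies the information that summing removes.

Label the external tag on chilled live cells, since capture depends on surface receptor. Record individual intensities by flow cytometry, and set the detection threshold from the parental sample. If all cells lie near background, improve detection. If they form one tight positive peak, use M.

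For a broad spread or one with negatives, first try the measured distribution. Subtract background b from each intensity I, giving x = max(I − b, 0). Taking staining as proportional to receptor, each cell has

R = M × x / mean(x),

where the mean includes the zeros. These values average M, as the binding result requires. Resample them, multiply each by the fractional occupancy at your ligand concentration, and count the share above the capture threshold.

If you need an answer before staining is possible, give a fraction f of cells zero receptors. Preserving M requires the rest to average M/(1 − f), so draw them from a lognormal distribution with that mean. Try f of 0, 0.25 and 0.5, with coefficients of variation from 0.35 to 1.5, as illustrative stress tests. Proceed if your conclusion survives them all, and measure the distribution first if it changes.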